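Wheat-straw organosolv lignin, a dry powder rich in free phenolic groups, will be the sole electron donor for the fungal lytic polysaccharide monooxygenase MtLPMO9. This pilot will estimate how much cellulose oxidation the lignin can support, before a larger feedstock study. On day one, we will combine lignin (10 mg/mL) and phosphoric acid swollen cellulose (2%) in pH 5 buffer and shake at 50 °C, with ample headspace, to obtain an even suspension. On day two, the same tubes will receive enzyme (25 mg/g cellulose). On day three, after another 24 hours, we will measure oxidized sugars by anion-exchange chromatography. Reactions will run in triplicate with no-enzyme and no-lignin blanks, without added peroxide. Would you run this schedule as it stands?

The pilot aims to measure how much cellulose oxidation the lignin's electrons can support, so what matters is where those electrons go. With enzyme present, they can reduce its copper and also reduce oxygen to the peroxide it uses as a cosubstrate. Omitting added peroxide is therefore reasonable, and ample headspace should supply enough oxygen.

However, the lignin first spends a day shaking in aerated buffer at 50 °C without enzyme. Its most reactive phenolics can oxidize during that time, forming quinones or coupled products and generating peroxide. Autoxidation is slower at pH 5 than in alkali, but little conversion is needed. Assuming 2 mmol of phenolic groups per gram, the suspension contains about 20 mM, and oxidation of just 1% could yield 100–200 µM peroxide. The enzyme, at 0.5 mg/mL, will be roughly 20 µM.

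Because the same tubes are used, any surviving peroxide is waiting when the enzyme arrives. It could drive a burst of cellulose oxidation, crediting the 24-hour reaction with two days of lignin chemistry, or it could damage the reduced enzyme. If it has instead decomposed, some of the most accessible reducing capacity has been spent for nothing. Findings on whether such pre-incubation actually lowers the yield vary between laboratories. The net bias is uncertain, but it could be substantial relative to the oxidized sugars measured.

The blanks would not expose this. The no-enzyme blank lacks the catalyst that turns peroxide into those products, and the no-lignin blank lacks its source. Triplicates would reproduce the bias, and chromatography cannot tell when the oxidant formed. The mixing day is thus potentially a lignin pretreatment, whose effect could also vary among the later feedstocks.

I would not run the schedule as it stands. Disperse the cellulose alone on day one, then mix in the dry lignin immediately before the enzyme on day two, keeping that interval short and identical across tubes. The blanks and 24-hour readout can stay as planned.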